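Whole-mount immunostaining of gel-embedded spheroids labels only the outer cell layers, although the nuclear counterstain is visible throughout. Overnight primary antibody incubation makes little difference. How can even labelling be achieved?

Antibody penetration is the likely limit, since nuclear dyes are much smaller. Free the spheroids first (cold recovery solution for Matrigel, brief collagenase for collagen), fix for 30 minutes in 4% paraformaldehyde and permeabilise in 0.5 to 1% Triton X-100 for several hours. Give both primary and secondary two to three days each, rocking at room temperature with 0.2% Triton, blocker and azide, and wash for a day after each. If the gel must stay, trim it closely.

An abundant antigen can also exhaust the antibody at the rim, leaving a sharp boundary. In that case, triple the concentration and increase the volume.

To check, stain cryosections of a few spheroids. A negative core there suggests real peripheral expression, while a positive one confirms poor access and makes sectioning your fallback.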